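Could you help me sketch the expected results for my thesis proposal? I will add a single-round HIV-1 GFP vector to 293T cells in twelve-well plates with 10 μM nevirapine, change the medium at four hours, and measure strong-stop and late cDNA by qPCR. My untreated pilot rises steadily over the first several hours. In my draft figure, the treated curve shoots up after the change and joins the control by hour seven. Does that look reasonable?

Redraw the treated curve as flat or gently rising for the first few hours, shallower than your pilot's initial climb. Show late cDNA more suppressed than strong-stop. Your burst requires stalled particles to stay competent and resume together, but inhibition can outlast this kind of pulse. The cause is unknown, although retaining just 1% of your dose would roughly halve synthesis.

The evidence is limited, so leave the duration open and propose to measure it:

1. Plate untreated, pulsed and continuously treated wells, and change the medium in all of them at hour four. The continuous wells get drug again and show how much synthesis escapes inhibition.
2. Harvest at the change, hourly through hour ten, and the next day to see whether the deficit closes.
3. For each amplicon, divide all values by the same untreated reference. Compare the pulsed slope with the control's initial slope.
4. Add extra washes and a shorter pulse in separate wells to probe carryover and particle loss.

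Describe the release as synchronized only if these measurements show a quick restart.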